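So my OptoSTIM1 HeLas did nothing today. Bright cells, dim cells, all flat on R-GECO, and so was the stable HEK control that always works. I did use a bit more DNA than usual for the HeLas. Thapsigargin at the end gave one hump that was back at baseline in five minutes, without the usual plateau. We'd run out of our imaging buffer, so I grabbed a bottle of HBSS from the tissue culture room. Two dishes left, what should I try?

My bet is that the HBSS is calcium-free, as tissue culture bottles often are. A thapsigargin hump without a plateau means the stores emptied and R-GECO works, but no calcium came in. OptoSTIM1 relies entirely on that influx, and the extra DNA wouldn't explain your flat HEKs.

Check the label for calcium, magnesium and EDTA or EGTA. If it's simply missing the salts, add 2 mM CaCl2 and 1 mM MgCl2 (100 and 50 µL of 1 M stocks per 50 mL), plus 10 to 20 mM HEPES, pH 7.4. If it contains a chelator, use HEPES-buffered DMEM, ideally without phenol red.

Keep both dishes in medium in the dark until needed. Start the first in the suspect HBSS, record a baseline and give your usual blue light, then add calcium to 2 mM while continuing the pulses. A prompt rise points to the buffer. Run the second in calcium throughout as your real experiment, since time without calcium can itself deplete stores. Save thapsigargin for the very end.

If the bottle already contains calcium, or add-back does nothing, borrow proper imaging buffer before using the last dish. A restored thapsigargin plateau with no light response would then send me to check that blue light is reaching the sample.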